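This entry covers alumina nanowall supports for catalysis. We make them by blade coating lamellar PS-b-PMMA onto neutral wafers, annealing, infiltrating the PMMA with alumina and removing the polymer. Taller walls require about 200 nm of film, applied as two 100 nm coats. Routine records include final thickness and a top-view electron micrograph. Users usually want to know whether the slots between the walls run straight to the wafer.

Qualify a double coat as two thin films that must join, even when both come from one bottle. Each apparently develops its own pattern before the boundary heals, and prolonged heating may preserve the result.

1. Record thickness after both passes. A roughly additive total indicates that the lower coat remains in place.
2. Anneal a lone 100 nm coat and determine its orientation. This gives the working prediction for each layer.
3. Consider how those layers will meet. Two sets of vertical lamellae can run in different directions, producing crisscrossed walls beneath a normal-looking surface.
4. Prepare 200 nm single coats as controls, and quench both types below the glass transition after about 5, 60, 300 and 1200 seconds. This distinguishes passing differences from trapped ones.
5. Infiltrate, remove the polymer and image cleaved edges. This step decides acceptance, because top views cannot show whether slots stay aligned at depth. Compare with the controls even if no seam appears.

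The mechanism is inferred, and 200 nm is at the upper edge of the evidence, so repeat these checks for each new polymer.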